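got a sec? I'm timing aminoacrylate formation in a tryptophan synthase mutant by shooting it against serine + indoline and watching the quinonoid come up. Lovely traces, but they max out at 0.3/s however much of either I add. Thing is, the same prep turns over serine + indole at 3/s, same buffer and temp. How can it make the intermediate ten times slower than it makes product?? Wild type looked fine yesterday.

It can't during turnover, so you're probably timing the indoline reaction. Your readout only works if trapping is fast, and the mutation may have slowed a step after indoline binds, which would also plateau with concentration.

Preincubate with serine just long enough to form the aminoacrylate, then shoot against indoline. If you still get 0.3/s, it's the reporter. Get your real rate with serine alone, following aminoacrylate near 350 nm or loss of external aldimine fluorescence (excite near 420 nm, collect above 455 nm).

If preincubation makes the quinonoid come up fast, the resting mutant may be slow to activate, so look for a lag of about three seconds in indole turnover. If there's none, check that both assays really match in Na+ or K+, added PLP and alpha-site ligands.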